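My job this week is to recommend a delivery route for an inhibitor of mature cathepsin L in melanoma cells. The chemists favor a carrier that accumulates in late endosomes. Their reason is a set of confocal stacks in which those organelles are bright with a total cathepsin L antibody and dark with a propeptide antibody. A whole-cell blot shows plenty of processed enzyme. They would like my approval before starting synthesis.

The carrier choice depends on those endosomes holding cleaved enzyme, and nobody has shown that yet. Precursor with its propeptide epitope covered would look identical, while the processed band could come from elsewhere in the cell.

Before approving, I need related cells whose reducing blot shows precursor alone. Simply adding a protease blocker would not guarantee that. Both antibodies then go onto both lines under matched staining and microscope settings.

Across at least three separate cultures, I will average each stain's three-dimensional Pearson correlation with a late endosome marker. I will also average its coefficient of variation (100 × SD / mean), taken from each cell's cytoplasm in summed stacks with the nucleus removed.

Should the difference between stains survive without cleavage, these images cannot justify the carrier, and I will record the endosomal form as unknown. Should it vanish, the proposal gains support. Hidden epitopes are only a possibility for this enzyme, so knockout staining should check specificity too. Either way, I want a blot of purified endosomes before synthesis begins.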